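GenoLyse, a kit used on tuberculosis cultures, opens cells with hot alkali. That should separate the DNA strands and defeat library methods needing them paired. Nevertheless, its cleaned extracts can sequence about as well as much slower preparations. Why enough DNA remains usable is unknown.

Insect brain sections digested with protease for expansion microscopy seem equally hopeless for further antibody staining. Yet a second round can strengthen the image, possibly because some targets endure. In both, a useful procedure is easily rejected over damage that was only assumed to be total.

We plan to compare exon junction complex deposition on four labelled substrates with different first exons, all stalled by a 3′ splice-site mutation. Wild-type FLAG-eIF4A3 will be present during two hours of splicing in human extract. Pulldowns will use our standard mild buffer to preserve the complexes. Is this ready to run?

Preserving the complexes by avoiding strong detergent resembles avoiding alkali to preserve DNA. Here the caution costs accuracy as well as opportunity. Mild buffer lets recruited eIF4A3 recover stalled RNA, so substrates lacking a deposited complex can score positive.

The deposited complex needs no such protection. MAGOH–Y14 locks eIF4A3 onto RNA firmly enough to withstand 1% Empigen BB, which removes merely recruited eIF4A3. Amend the plan first.

1. Add FLAG-Y14 reactions, a normal substrate and a stalled control with a 15-nucleotide first exon.
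2. Split each reaction without crosslinking. Give one half 1% Empigen during binding and all washes.
3. Check that in Empigen both baits recover normal spliced mRNA, and neither recovers the short control.
4. Score deposition from Empigen-resistant recovery, corrected for input and tag-only background.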